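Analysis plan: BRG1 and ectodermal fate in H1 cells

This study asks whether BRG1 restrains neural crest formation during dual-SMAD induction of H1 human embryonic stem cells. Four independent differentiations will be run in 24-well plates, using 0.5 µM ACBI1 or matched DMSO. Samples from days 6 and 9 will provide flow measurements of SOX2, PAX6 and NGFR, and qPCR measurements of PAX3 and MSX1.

Treatment in the primary arm will begin 24 hours before induction and continue, renewed daily, through day 9. Rapid degradation does not make same-day addition equivalent, since remaining protein or persisting chromatin states could carry cells through the decision. Each batch must show BRG1 loss with preserved OCT4 and NANOG on day 0.

The primary outcome will be the percentage of cells that are NGFR-positive and negative for both SOX2 and PAX6 on day 6, compared with vehicle within each differentiation. Transcripts will be secondary outcomes.

Onset will be assessed with starts on days 0, 1, 2 and 3, all continued to harvest. Null results in these arms will not count against a role for BRG1. Duration will be assessed with day −1 starts washed out on those same days, with recovery checked 24 hours later. For each outcome, we will report the shortest exposure matching continuous treatment.

Existing timing guidance covers one line and no shorter pretreatments, so we will not assume a window. Because ACBI1 has other targets, attribution will require SMARCA4 knockdown begun 72 hours before induction.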